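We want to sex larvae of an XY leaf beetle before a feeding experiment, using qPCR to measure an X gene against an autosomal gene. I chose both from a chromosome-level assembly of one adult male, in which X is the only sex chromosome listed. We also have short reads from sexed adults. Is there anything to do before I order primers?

Yes, measure the linkage of both genes. Assemblies like yours can hide megabases of Y under X or autosomal names, so either gene could be missing from females. Normalise each adult to its autosomal coverage, keep zero-depth sites, and compare the sexes around each locus. Your target needs about twice the male depth in females, and your reference needs equal depth. Where females have less than about 30% of male depth, suspect Y and confirm with male-specific PCR. Some Y escapes this threshold, so try the final primers on sexed adults regardless.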